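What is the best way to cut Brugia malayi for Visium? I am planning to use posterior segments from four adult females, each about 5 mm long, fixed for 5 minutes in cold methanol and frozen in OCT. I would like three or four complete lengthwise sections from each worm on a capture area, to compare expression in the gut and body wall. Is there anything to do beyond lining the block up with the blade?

Yes, re-embed each frozen segment onto flattened OCT on the cryostat chuck. In these fixed worms it makes several intact lengthwise sections easier to get, and RIN stays about the same. The sectioning gain is practical experience, not a measured yield. Lining up the original block can work, but complete sections can be hard to come by, probably because the worm sits slightly tilted inside it. Lay each of your four segments on a flat bed, cover with OCT, freeze, and cut at 8 µm, keeping neighboring sections' OCT from overlapping.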